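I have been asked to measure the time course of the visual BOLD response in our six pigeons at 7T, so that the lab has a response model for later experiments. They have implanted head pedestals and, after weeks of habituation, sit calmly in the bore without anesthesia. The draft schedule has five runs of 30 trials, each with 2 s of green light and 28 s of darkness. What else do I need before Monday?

Most people would simply show the lights and average. But birds this comfortable close their eyes and doze, which should shrink the response, and dropping sleepy trials could leave me too few. I need to make each light worth staying awake for.

With ethical approval, I'll withhold water overnight and restore it afterward. During every light, one pump will offer about 0.2 ml at the beak tip, and another will remove it after 1 s. No response is required. With the pedestal clamped and the lower jaw free, drinking should move the head less than about 0.05 mm.

I'll log drinking with a piezoelectric jaw sensor, subtracting a nearby reference sensor. If it stops, I'll check for sleep or satiety. Rewarded cues recruit widespread areas, so I'll stick to the entopallium, locating it with run one and averaging the other four as percent change from the preceding 2 s.

The benefit rests on practical observation, so I'll watch for fading across runs. I'm also measuring light plus water. A purely visual claim would need light-only and water-only probes with eye monitoring.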